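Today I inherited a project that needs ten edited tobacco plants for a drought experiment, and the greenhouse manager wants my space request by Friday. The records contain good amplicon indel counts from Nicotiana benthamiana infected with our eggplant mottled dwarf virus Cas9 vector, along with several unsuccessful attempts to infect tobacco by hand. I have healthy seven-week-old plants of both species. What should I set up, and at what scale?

Most people would graft tobacco on top, trusting the growing shoot to import virus. I will make it the rootstock, which should roughly triple editing, probably through fuller infection. The evidence is slim, so I will also sequence a few reversed grafts. Each N. benthamiana scion gets seven days of healing before I inoculate it.

For space, I must halve the leaf editing frequency, because infected cells apparently make shoots poorly. If rootstock leaves read 50%, ten edited plants take 10 ÷ 0.25 = 40 regenerants on average. I will request room for 55.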